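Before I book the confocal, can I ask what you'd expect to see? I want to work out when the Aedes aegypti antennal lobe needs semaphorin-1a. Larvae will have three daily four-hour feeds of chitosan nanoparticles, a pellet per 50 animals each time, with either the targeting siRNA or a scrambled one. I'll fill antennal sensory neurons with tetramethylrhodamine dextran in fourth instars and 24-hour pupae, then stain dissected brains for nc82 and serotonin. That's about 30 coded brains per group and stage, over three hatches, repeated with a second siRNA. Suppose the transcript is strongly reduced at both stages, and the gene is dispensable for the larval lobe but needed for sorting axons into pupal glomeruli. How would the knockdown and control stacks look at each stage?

The feeding itself deserves a look, since chitosan binds gut surfaces and pellets temporarily replace the normal diet. To spoil the comparison, it would have to disrupt glomeruli in controls or delay development substantially. Twelve hours of exposure over three days is unlikely to do either with normal feeding in between. Both groups receive the same carrier, and timing pupae from pupation absorbs most of any delay.

Dextran filling injures the antenna and labels a variable share of axons, so a poor fill could resemble lost innervation. It should not reorganize central neuropil during a short fill, however, and nc82 shows that structure independently. The dextran should be a fixable form so that it survives permeabilization.

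In fourth instars, knockdown and control stacks should look alike. The filled nerve should enter a small antennal lobe and terminate in the same pattern, with comparable nc82 organization and serotonergic branching, despite the reduced transcript.

At 24 hours after pupation, controls should show axons sorting into recognizable, still maturing glomeruli outlined by nc82. Knockdown axons should generally reach the lobe but spread diffusely, cross boundaries or end in misplaced clumps, with fused or poorly defined glomeruli. Serotonergic processes should remain present, although their arbor may be secondarily distorted. Severity will vary with intake, and some brains will look normal. The same pattern with the second siRNA would support a requirement during construction of the adult lobe.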